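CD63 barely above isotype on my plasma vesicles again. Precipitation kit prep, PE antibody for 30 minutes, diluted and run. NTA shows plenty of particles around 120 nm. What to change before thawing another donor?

My best bet is the prep. Precipitation brings down abundant lipoproteins and protein aggregates, which NTA counts too, so few of those particles may be vesicles. Spin plasma twice at 2,500 g for 15 minutes, run 0.5 mL over a size exclusion column, and concentrate the early fractions on a 100 kDa filter.

Next is sensitivity. A small vesicle carries only a few CD63 molecules, often below a conventional cytometer's limit, and dilution leaves free antibody contributing background. Spin the antibody at 17,000 g for 10 minutes, titrate it, stain for one to two hours, and remove the excess by size exclusion. Check that event rates fall proportionally with dilution while fluorescence stays steady.

CD63 is also often scarce in plasma, so try CD9 and CD41 alongside it.

Before thawing anything, stain known CD63-positive culture vesicles, both alone and spiked into leftover prep. Failure alone points to the antibody or instrument, while failure only in the spike implicates the prep. If both work, your sample probably has few positive vesicles. Include antibody-only and 0.1% Triton controls, since real vesicle events should disappear with detergent.

If staining stays marginal, capture overnight on anti-CD9 or mixed tetraspanin beads and detect with CD63-PE. You lose single-vesicle counts but gain considerable signal.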